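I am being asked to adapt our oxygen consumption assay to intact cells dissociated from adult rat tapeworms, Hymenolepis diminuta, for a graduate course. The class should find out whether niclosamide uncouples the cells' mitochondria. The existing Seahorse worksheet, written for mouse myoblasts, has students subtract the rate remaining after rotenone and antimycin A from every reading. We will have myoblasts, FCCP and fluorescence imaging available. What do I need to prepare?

What catches my eye is that these are intact tapeworm cells, and the worksheet takes inhibition for granted. In unpermeabilized larval cells of one Echinococcus multilocularis strain, rotenone plus antimycin A can leave the oxygen consumption rate (OCR) unchanged although the mitochondria respire. The evidence is thin and the reason unknown. Mine is a different species and stage, so this is only a risk, but it could have the class subtracting away real respiration.

The inhibitors stay in, and I test them beforehand. I stimulate worm cells and myoblasts with FCCP, give vehicle or the same inhibitor stocks at one and ten times the worksheet dose, and record for an hour beside cell-free wells. If nothing responds, I need new stocks and an injection check. If worm OCR falls to a distinct plateau that uncoupler cannot lift, the subtraction stands, with that dose and timing.

If only myoblasts respond, I rewrite the exercise. My starting conditions, borrowed from larval cells, would be about 100 µg protein per well in Seahorse DMEM containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Students add 1.5 µM oligomycin, followed in separate wells by niclosamide, 0.5 µM FCCP or matched DMSO. I titrate both compounds first, covering 0.05–1.6 µM for FCCP. They compare (OCR after − OCR before) / OCR before with DMSO, provided the earlier rate clearly exceeds the blanks. This will not give absolute mitochondrial respiration.

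They also need to see depolarization. Cells get an hour with 10 µM niclosamide or FCCP, the niclosamide dose used for OCR, or DMSO, then 30 minutes with 0.1 µM TMRE, all at 37 °C under nitrogen. After three washes, students image and calculate integrated fluorescence per aggregate area. More oxygen use with less fluorescence indicates uncoupling.

I will hold off printing the worksheet until the inhibitor test tells me which calculation belongs in it.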